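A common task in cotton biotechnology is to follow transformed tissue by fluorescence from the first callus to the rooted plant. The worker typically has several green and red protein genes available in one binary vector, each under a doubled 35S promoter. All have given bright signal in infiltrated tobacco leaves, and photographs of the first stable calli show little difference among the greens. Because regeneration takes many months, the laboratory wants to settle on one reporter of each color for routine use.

Most people would take whichever plasmid is handiest, assuming that proteins which look alike in callus will stay alike. However, variants can diverge during somatic embryogenesis, even with the same vector and promoter. G3GFP turns pale, while sfGFP and Clover stay bright. The cause is unknown, but the doubled 35S promoter can give strong signal in somatic embryos four months after transformation. Each variant must therefore be validated after differentiation.

1. Begin with sfGFP or Clover for green. For red screening, use tdTomato, which also turns tissue pink in white light. It is twice the usual size, so consider the dimmer but stable mCherry for fusions. Avoid relying on G3GFP or mRuby2.
2. Treat tobacco expression only as evidence that the construct works.
3. Regenerate any untested variant beside a proven one of the same color, with matching vector and promoter. Include an empty-vector control.
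4. Image several independent lines as callus, stage-matched embryos and regenerated organs, holding settings constant within each color.
5. At each stage, subtract the empty-vector background and divide candidate brightness by reference brightness. This is the deciding step. A ratio that falls across lines after differentiation implicates the variant. If both reporters fade, investigate the promoter or tissue.
6. Examine dim material by PCR and western blot before calling it untransformed or silenced. Old leaves can look dull despite abundant Clover, possibly because of chlorophyll, so use young tissue or a red reporter.
7. Confirm that fluorescence segregates with the transgene in the progeny.

These rankings are qualitative, rest on one cultivar and do not exclude insertion effects. The parallel regeneration shows whether they hold in your own material.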